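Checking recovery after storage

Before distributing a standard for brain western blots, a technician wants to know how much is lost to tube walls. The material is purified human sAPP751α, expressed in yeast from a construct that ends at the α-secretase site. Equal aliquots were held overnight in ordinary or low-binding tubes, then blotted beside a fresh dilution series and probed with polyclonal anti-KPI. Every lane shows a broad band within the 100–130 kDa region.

Integrate the entire band and read it against the dilution series.

More caution is needed when anti-KPI is applied to cortical extracts. There it may detect an extra species near 100 kDa, perhaps APLP2 or immature APP, which sAPPα and sAPPβ antibodies miss, while full-length APP can hide within the upper band. Both difficulties require other KPI-bearing proteins in the sample. This preparation is a single purified product whose construct stops before the membrane anchor, so it contains neither full-length APP nor APLP2. All of the band can be counted as sAPP751α, without co-probing or trimming.

Draw identical boxes large enough to hold the broadest band and subtract nearby background. Plot intensity against amount for the fresh dilutions, and interpolate the stored samples within the linear portion. Then calculate:

Recovery (%) = 100 × amount measured / amount expected in the loaded volume.

Load equal volumes and do not normalise to protein, since that would cancel the loss being measured. Average the replicate tubes and choose the type with the better recovery.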